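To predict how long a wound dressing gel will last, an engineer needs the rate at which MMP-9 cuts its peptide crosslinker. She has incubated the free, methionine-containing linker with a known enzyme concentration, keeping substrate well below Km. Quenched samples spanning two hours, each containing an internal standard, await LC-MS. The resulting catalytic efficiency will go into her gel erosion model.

Record the oxidized full-length linker and add its signal to the unmodified linker's before fitting any rate. The reason follows from the two routes by which the starting mass disappears.

Let U be unmodified linker, X oxidized linker, k the cleavage constant and q the oxidation constant. Then dU/dt = −(k + q)U, so fitting U returns k + q and predicts erosion too early. The error can dominate, as oxidation may claim almost half the linker in two hours.

If both forms are cut equally fast, dX/dt = qU − kX. Adding the equations eliminates q:

d(U + X)/dt = −k(U + X)

An enzyme-free blank cannot reliably supply q, which may depend on the enzyme stock. That possibility is little studied, so measure X at every time.

Find the forms in full scans, 15.999/z higher per oxygen at charge z. Integrate each, then calculate R = summed areas/internal standard area, assuming similar molar responses. If R falls and fragments grow, the slope of ln[R(t)/R(0)] against time is −k. Divide k by active enzyme concentration to obtain kcat/Km.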